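Ten micromolar ADP should stimulate the receptor P2Y1, yet in cells that make it abundantly, an assay for binding of its partner arrestin registers no change. Spontaneously active receptors have raised the baseline already. With fewer receptors, the response appears. Making more of a detector can leave less for it to report.

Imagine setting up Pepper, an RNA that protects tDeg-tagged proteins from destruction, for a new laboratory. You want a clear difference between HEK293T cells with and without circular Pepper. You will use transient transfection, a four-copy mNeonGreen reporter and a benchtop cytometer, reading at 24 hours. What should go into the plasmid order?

This too is a switch judged against its own off state, and off states tend to leak as molecules multiply. The fluorescent protein stands where the receptor did, with Pepper as its stimulus. Too much would light up both samples and make a sound method seem feeble. Here, however, the leak probably arises because disposal falls behind production.

The important line on the order is therefore the promoter, which sets production. The useful range has both a floor and a ceiling, and experience puts even the middling EFS promoter above the ceiling. Expect glowing controls and a mere doubling from it. UbC gives roughly a tenfold rise, and the weaker miniCMV roughly sixfold. Order those two, measure each with and without Pepper, and divide the mean signals. Use the one with the greater ratio, provided that its control is almost dark and its signal bright enough.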